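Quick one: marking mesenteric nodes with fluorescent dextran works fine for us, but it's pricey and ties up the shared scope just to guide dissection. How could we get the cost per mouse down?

Switch to Evans blue, which costs pennies per mouse and is visible by eye. Make it 1% in PBS, pass it through a 0.2 µm filter, and inject 2 to 5 µL under the serosa or into a Peyer's patch with a glass micropipette or 33G needle. Collectors and draining nodes usually colour within minutes. Hold the needle in place for a few seconds, blot as you withdraw, and dissect promptly, as dye soon spreads along the gut and chain. Chicago sky blue at 1% works similarly if you already have it.

If you need the particular node draining one segment, use 10 µL of Chinese calligraphy ink (such as AMI) under the serosa instead. It's also cheap, stays local and reaches the node within seconds. India ink can sit without draining, and brands may differ, so check that yours darkens a node within a minute.

Evans blue also fluoresces in the far red and can interfere with APC or Alexa Fluor 647. If the nodes are going for flow or imaging, map drainage in two or three mice, then collect undyed nodes by position relative to the caecum. If you just need the whole mesenteric chain, you can skip tracer altogether.

Where you do need fluorescence, bulk FITC-dextran is much cheaper than fixable or Alexa conjugates, and a blue LED torch with an amber filter is often enough at the bench. Freeze single-use aliquots to cut waste.

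Before switching, co-inject the new tracer with your current dextran in a couple of mice to confirm that both mark the same nodes.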